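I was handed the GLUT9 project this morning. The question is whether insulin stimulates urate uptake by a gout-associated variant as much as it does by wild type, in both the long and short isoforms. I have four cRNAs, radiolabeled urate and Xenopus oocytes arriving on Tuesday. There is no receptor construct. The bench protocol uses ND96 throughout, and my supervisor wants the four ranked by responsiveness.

I will be borrowing the oocyte's insulin receptor, which makes potassium my first decision. With ND96's 2 mM present, a construct capable of a severalfold rise could look flat on every repeat, and my ranking could come out backward.

Expression can stay in ND96. For both hormone treatment and uptake, I need 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. I'll try 50 nM to 1 μM insulin for 30 minutes, then an hour of uptake at 25°C, provided stimulated uptake stays linear. A parallel set stays in ND96, and each buffer gets its own untreated and water-injected oocytes.

Taking potassium away may lift one isoform's baseline more than the other's, shrinking its fold response even if insulin adds equal transport. I'll therefore tabulate both S/B and S − B from background-corrected stimulated (S) and basal (B) uptake.

Before believing any negative, I want to see phospho-Akt rise. I'll also test 50 μM LY294002 with and without insulin. My ranking will carry the buffer's name and make no claim about patients.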